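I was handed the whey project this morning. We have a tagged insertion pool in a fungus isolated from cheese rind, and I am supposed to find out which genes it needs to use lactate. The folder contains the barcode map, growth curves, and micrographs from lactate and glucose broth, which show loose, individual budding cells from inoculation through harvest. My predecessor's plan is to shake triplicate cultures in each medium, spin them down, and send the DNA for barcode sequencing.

Before ordering anything, I need to think about what will be in those pellets. A rind fungus could easily be a mould, and I would distrust scores from submerged mycelium. Connected hyphae cannot reshuffle, which may be why accidents of early growth can leave replicates with little in common. For a sporulating mould with uninucleate conidia, I would switch to agar and sequence the new spores, with glucose plates to account for poor sporulators.

The micrographs settle that question. This isolate lives as a yeast in both of my media for the whole run. Daughter cells drift away and compete separately, so I have no reason to add a sporulation step. I will keep the flasks.

I will freeze part of the inoculum, start all six cultures from the remainder, and harvest after comparable numbers of generations. For each barcode I will take log2 of its final frequency divided by its starting frequency, then average by gene. Once I have done the ordinary replicate checks, I will retest mutants that fall on lactate relative to both the inoculum and glucose.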